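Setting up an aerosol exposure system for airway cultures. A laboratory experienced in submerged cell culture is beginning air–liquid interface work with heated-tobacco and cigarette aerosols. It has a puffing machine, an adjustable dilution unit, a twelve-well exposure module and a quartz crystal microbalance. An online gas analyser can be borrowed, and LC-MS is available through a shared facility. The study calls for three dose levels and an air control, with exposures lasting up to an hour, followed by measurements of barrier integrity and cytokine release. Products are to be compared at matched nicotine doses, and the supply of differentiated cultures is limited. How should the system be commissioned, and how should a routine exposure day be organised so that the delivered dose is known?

Commission without cells, and define dose as nicotine deposited per square centimetre, measured by LC-MS. The microbalance tracks smoke deposition well but is unreliable for liquid, volatile heated-tobacco deposits.

Leak-test, verify puffs (typically 55 mL over 2 s, every 30 s), and set equal well flows, starting around 5 mL/min for 12 mm inserts, humidified at 37 °C. Use short, separate tubing for each product. Borrow the analyser to check dilution with CO or CO2.

Next, expose inserts containing 100 µL PBS in all twelve positions, assaying with a deuterated nicotine internal standard. Run each product and dilution on three days, aiming for variation within about 15%. Heated-tobacco condensate in the tubing may absorb more nicotine with successive sticks, even if cigarette delivery is steady, so compare PBS inserts from the first and last few sticks of an hour's run. If delivery falls, change tubing before that point. Choose three doses where the products overlap, keeping duration constant. Then spend a few cultures confirming that an hour of air leaves the barrier intact and the top smoke dose is tolerated.

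On exposure days, warm up, check leaks and flows, and record baseline TEER. Run air first, then ascending doses, each with three cultures and two or three PBS inserts, rotating positions. Collect the PBS immediately, clean between products, and keep incubator controls. Measure TEER, basolateral cytokines and LDH at 24 hours.

Repeat on at least three days, alternating product order, and analyse against measured dose. If LC-MS turnaround is slow, wait for each day's results before committing more cultures.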